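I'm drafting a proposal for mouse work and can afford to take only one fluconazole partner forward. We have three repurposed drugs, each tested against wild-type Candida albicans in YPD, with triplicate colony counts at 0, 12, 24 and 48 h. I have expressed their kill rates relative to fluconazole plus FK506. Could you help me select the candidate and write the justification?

You need one more culture experiment before selecting, because the choice should rest on what remains alive at 72 h. FK506 combinations can kill quickly and then regrow. A drug that matches their rate might do the same or might hold counts down, and the rate cannot tell you which.

First, confirm that your strain shows tolerance: its fluconazole MIC should rise more than twofold between 24 and 72 h. Otherwise this ranking may be uninformative.

Next, restart the triplicates at roughly 10⁵ CFU/ml, alongside no-drug and single-drug cultures. Consider adding 10 µg/ml fluconazole with 15 µg/ml brefeldin A as a standard for sustained killing. Sample at 0, 24, 48 and 72 h, however clear the broth looks. Spread washed cells on drug-free agar, using 100 µl undiluted to reach 10 CFU/ml and plenty of dilutions to catch late growth.

Choose by log₁₀(starting CFU) − log₁₀(72 h CFU), with three logs as the fungicidal threshold. Merely finishing ahead of FK506 is insufficient. Also report first-day killing and the rebound, log₁₀(72 h CFU) − log₁₀(lowest CFU), weighed against variation among triplicates. If two drugs end below detection, they are tied, so plate more volume or reduce their doses. If the curves look likely to cross, keep sampling.

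Then verify your choice across a dose matrix held for 72 h. Spot 2 µl from each resuspended well onto drug-free agar and look for recovery after 24–48 h, remembering that such small spots miss rare survivors.

In the justification, claim only sustained killing in culture, if you find it. The regrowth pattern has little evidence beyond single doses in rich medium, so cite your own curves. Undetectable counts do not demonstrate sterility, and a strong partner in broth can fail in mice, so budget for checking drug exposure first.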